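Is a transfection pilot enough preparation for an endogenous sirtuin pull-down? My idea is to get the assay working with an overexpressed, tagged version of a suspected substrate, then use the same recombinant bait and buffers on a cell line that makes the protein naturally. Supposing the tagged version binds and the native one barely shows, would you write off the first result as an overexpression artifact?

No, because a real partner can give exactly that pattern. Osterix overexpressed in HEK293T cells binds immobilized SIRT7 strongly without treatment, while little endogenous Osterix comes down from untreated MC3T3-E1 cells. Expose those cells to the sirtuin inhibitor nicotinamide before harvest, and SIRT7 captures it.

If that is your system, pretreat. For any other sirtuin, prey or line, the advantage isn't established, so run nicotinamide and vehicle cultures together from the outset. You could begin with a small batch at 10 mM for 24 hours, a regimen taken from primary osteoblasts that may need tuning. Dose the live cells, since spiking the lysate cannot bring back modifications that have already gone.

Put equal amounts of each lysate on bait resin and tag-only resin. Take the difference between those signals and divide it by that lysate's input. A higher value with nicotinamide tells you that untreated lysate was under-reporting the interaction, although substrate status is a separate question. Keep your candidate on the list until you've made that comparison.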